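Someone sorting cells from an injured mouse heart would naturally assume that cells without a fluorescent activation reporter are not activated. Yet soon after a heart attack, a reporter for the protein αSMA misses most fibroblasts that already contain it, probably because the signal lags. The "negative" tube is full of activated cells.

Neuroanatomists face a similar trap when they inject tracer into pathways leaving the forebrain and assign every unmarked cortical neuron to another class. Small injections miss the earliest-born neurons, which can reverse the classes' apparent birth order. In both fields, cells that the tool missed are mistaken for cells that don't belong.

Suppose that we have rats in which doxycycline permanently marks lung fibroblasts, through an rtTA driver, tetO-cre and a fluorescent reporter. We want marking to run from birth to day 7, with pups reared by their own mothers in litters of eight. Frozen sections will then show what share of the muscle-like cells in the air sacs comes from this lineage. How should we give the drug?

Here too, the answer rests on reading an absent mark, so every missed cell counts against the lineage. Doxycycline does the tracer's job, and fibroblasts that receive too little would join the wrong group, suggesting a second source that may not exist.

Where might delivery fail? Newborns live on milk. In mice, medicating only the mother's food reportedly gives much poorer labelling, probably because too little drug passes through her. That evidence is limited, and for rats it is only grounds for suspicion.

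Start from the mouse method: inject each pup intraperitoneally with 100 mg/kg doxycycline on the day of birth, then keep the mother on 625 mg/kg chow. Pilot this against chow alone, checking that rat pups tolerate it. Identify the target fibroblasts by antibody, and choose the route by the fraction that carry the mark.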